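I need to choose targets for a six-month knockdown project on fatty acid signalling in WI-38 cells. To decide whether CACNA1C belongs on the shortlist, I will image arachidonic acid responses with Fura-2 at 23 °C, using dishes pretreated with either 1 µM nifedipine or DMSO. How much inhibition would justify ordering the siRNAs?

Hold the order until you have recorded cells before and during nifedipine addition, alongside DMSO controls. Under your conditions the drug itself increases the Fura-2 signal, so percentage inhibition after pretreatment could select the wrong gene or discard the right one.

If only nifedipine lifts the trace, stop using it. Try about 50 mM KCl, replacing equimolar NaCl, as a sensible but unproven alternative. Shortlist CACNA1C if this evokes entry and an unrelated L-type blocker, inactive on the baseline, reduces both that entry and the arachidonic acid response.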